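When you extract DNA from young crop leaves with the CTAB-based Norgen Plant/Fungi DNA Isolation Kit, the standard 65°C lysis can cost you DNA. Heat is meant to aid lysis and keep CTAB dissolved, so you might expect skipping it to give the same yield or less. In squash (Cucurbita pepo), melon, watermelon and tomato, room temperature lysis gives more. Expect about three times as much DNA from squash and about one and a half times as much from the other three.

For frozen, ground young leaves of these four crops, lyse at about 25°C for 10 minutes and keep the rest of your protocol the same. The change costs nothing and causes no extra degradation visible on a gel.

Room temperature lysis also gives higher A260/A230 overall, most markedly in watermelon and melon, with no detectable change in A260/A280. A higher DNA concentration can itself raise A260/A230, so the better ratio does not by itself prove that there is less contamination.

The reason for the yield difference isn't established. Heat may dissolve more polysaccharides and mucilage that interfere with DNA binding to the column. Heated lysates could instead lose DNA before binding, so choose your temperature by measured yield rather than by how mucilaginous a plant is.

The benefit depends on the species. With the same kit, room temperature makes no detectable difference to yield in Arabidopsis and lowers it in the grass Brachypodium hybridum, where heating gives about a third more DNA. Keep 65°C as your starting point for grasses.

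The kit matters too. With the SDS-based Qiagen DNeasy Plant Mini Kit, limited evidence suggests that room temperature gives no gain in watermelon and may halve squash yield, so keep 65°C for that kit. Whether the detergent explains the difference between kits isn't established.

The benefit also isn't established for other CTAB kits, column-free CTAB extraction, other crops, older leaves or other tissues, and dropping the heat there could lose DNA. Before switching in those cases, split six to ten frozen tissue powders into equal masses. Lyse one half of each at room temperature and the other at 65°C for 10 minutes, elute in the same volume, and compare fluorometric yield and absorbance ratios. Drop the heat if room temperature consistently matches or beats it, and keep 65°C if heating wins or the result is unclear.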